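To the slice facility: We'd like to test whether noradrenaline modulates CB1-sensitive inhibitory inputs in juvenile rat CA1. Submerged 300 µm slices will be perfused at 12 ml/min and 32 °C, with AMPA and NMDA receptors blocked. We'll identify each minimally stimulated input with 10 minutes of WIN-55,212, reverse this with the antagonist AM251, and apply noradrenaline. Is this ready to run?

Reply: Contamination by excitatory currents is the usual concern, but your blockers cover it. I would change the step where a sorting test is pushed to completion and then cancelled with a second agent. Long exposures to oily compounds clear badly, probably because tissue stores them, and a competing blocker restores the signal while leaving the receptors occupied.

You would therefore be testing noradrenaline on terminals with blocked CB1 receptors. Any part of its action that depends on endocannabinoids would be missed, however normal the amplitude looked.

You can drop AM251, because a partial WIN response is enough to identify an input and can reverse with washing alone. Keep your flow and temperature, record 5 minutes of baseline, and apply 1 µM WIN for only 2 minutes. Sensitive inputs fall by roughly 40% on average. Wash for about 5 minutes, and start noradrenaline when the mean is stably within its baseline range. Otherwise, wash longer or discard the recording. This timing rests on few recordings, and recovery doesn't prove that every receptor is free, so also give some inputs noradrenaline first.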